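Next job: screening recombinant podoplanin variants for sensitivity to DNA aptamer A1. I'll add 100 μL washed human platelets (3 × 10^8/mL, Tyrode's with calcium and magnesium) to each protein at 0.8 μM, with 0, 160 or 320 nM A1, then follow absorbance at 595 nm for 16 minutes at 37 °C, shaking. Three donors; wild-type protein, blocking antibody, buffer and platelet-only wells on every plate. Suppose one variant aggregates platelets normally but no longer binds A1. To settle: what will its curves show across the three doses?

A1 inhibits by occupying podoplanin and keeping it from platelet CLEC-2. A variant that has lost A1 binding remains fully available to the receptor at every dose.

Could the DNA itself damp aggregation anyway? Taking A1 as roughly 80 bases, 320 nM is about 8 μg/mL, or around 25 μM backbone phosphate. That is far too little to deplete calcium and magnesium at the roughly millimolar levels in Tyrode's. Ordinary DNA at this concentration is not a general platelet inhibitor, and this assay does not depend on plasma clotting factors that it might bind. I have no reason to expect an appreciable effect.

Lag and amplitude may differ between donors, so I'll compare doses within each donor. Buffer and platelet-only wells should stay nearly flat.

The variant's curves at 0, 160 and 320 nM should overlap within replicate scatter. Each should show the same lag, the same rate of fall in absorbance at 595 nm and the same final aggregation, matching wild-type protein without A1.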